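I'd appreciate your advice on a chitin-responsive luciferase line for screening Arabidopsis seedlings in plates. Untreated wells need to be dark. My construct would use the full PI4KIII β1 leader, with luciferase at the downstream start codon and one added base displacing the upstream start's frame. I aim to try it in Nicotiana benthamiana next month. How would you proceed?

Your single added base will leave resting expression in agroinfiltrated leaves. Keep it, but also place a strong Kozak context before the upstream start and five histidine codons between the starts. Together these changes suppress resting output while preserving induction, most likely by reducing bypass of that start.

Transient assays can retain some background, so make the deciding comparison in stable Arabidopsis, with and without chitin. If untreated seedlings glow, recheck the junction and screen further lines. If they are dark, and chitin raises luciferase without raising its mRNA, begin your screen.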